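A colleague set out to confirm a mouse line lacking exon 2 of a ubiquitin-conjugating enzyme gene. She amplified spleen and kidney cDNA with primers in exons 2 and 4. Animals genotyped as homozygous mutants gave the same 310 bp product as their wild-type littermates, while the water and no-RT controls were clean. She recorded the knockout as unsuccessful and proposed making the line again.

The proposal is premature, because band size does not identify the source gene. A retrocopy, formed when spliced mRNA is reinserted into the genome as DNA, can preserve both primer sites and survive the knockout. Its RNA then gives a normal-sized product with clean controls. Mouse Rap1a behaves this way, although how many other genes do is uncertain.

She should first search the reference and alternative mouse assemblies with the spliced mRNA for intronless matches. After aligning them, she should choose an enzyme that cuts only the parental amplicon and run both genotypes with and without digestion. Pure parental product must be included to confirm complete cutting. Fragments in wild types but only an uncut band in mutants would support loss of the intact transcript.

Because heteroduplexes also resist cutting, she should sequence several clones of the mutant product and match each to its locus. Parental sequence would point to contamination, misgenotyping or incomplete deletion. Exon skipping needs a separate test with primers outside the deletion. She should keep the line in the meantime.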